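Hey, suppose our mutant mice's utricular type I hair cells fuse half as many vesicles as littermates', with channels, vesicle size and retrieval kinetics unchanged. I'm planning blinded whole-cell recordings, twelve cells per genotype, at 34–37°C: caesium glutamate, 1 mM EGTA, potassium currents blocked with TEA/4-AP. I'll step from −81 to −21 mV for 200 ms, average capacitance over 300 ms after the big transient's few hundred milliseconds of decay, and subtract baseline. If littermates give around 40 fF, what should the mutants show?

The late capacitance change equals the number of fused vesicles, multiplied by the capacitance of each and the fraction not yet retrieved, plus any remaining nonsecretory signal.

Waiting for the transient to decay could miss membrane that is added and quickly retrieved. However, unchanged retrieval kinetics mean that both genotypes lose the same fraction. Total release might be underestimated, but the ratio survives, and the littermates' 40 fF already includes that loss.

A remnant of the transient behaves differently. It probably reflects gating of the type I cell's abundant potassium channels, so it would add equally to both groups and would not cancel in a ratio. Even so, a 4 fF remnant would only move the mutant reading from 20 to 22 fF. Reaching 30 fF would require half the control signal to be artefact, which is unlikely in a window placed after the decay. A flat trace across that window would support this.

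The mutants should therefore show about 20 fF, half the littermate response. At a rough 40 aF per vesicle, that represents a net addition of about 500 vesicles against 1,000.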